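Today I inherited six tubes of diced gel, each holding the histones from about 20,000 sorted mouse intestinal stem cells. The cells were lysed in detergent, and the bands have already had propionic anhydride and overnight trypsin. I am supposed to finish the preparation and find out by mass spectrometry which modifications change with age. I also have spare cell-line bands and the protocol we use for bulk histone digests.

My main decision is how much phenyl isocyanate (PIC) to use on the N-termini. Our bulk protocol says 1% for an hour, but after gel extraction that leaves enough peptide unlabeled to weaken the peaks I quantify. I cannot count on simply waiting longer. I will mix 5 µl of PIC with 95 µl of acetonitrile in the hood, just before use, and give each sample **3 µl of this 5% stock for 90 minutes at 37 °C**.

Beforehand, I need to extract with 50% and then neat acetonitrile, skipping formic acid because it hinders the reaction. I will evaporate to under 3 µl, make up to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate for pH 8.5. Afterward, I will stop with 8 µl of 1% trifluoroacetic acid, dilute, and desalt.

The spare bands go first, as only one laboratory's optimization supports these settings. I will compare labeled and unlabeled areas with PIC set as a variable modification, since fixing it would hide failures. I should also warn everyone that full H3K27/K36 coverage takes roughly 100,000 cells, however well I label.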